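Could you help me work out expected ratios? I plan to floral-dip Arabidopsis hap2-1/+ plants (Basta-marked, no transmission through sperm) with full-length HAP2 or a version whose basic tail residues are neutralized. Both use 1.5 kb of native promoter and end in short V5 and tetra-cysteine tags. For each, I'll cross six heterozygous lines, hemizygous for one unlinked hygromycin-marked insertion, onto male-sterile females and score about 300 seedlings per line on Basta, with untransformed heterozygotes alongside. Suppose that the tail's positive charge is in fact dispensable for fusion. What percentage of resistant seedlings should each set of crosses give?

The male-sterile females contribute no Basta resistance, so you are counting the fraction of successful pollen that carries hap2-1. A hap2-1/+ plant with one unlinked, hemizygous insertion makes four equally common kinds of pollen: wild type without the transgene, wild type with it, hap2-1 without it, and hap2-1 with it.

Both wild-type classes fertilize normally and give sensitive seedlings. Mutant pollen without the transgene sires nothing. If the transgene works, mutant pollen carrying it fertilizes and gives resistant seedlings. That leaves three successful classes, one of which confers resistance. If the positive charge is dispensable, the neutralized protein should behave like the full-length one.

The tags sit on the very tail you are altering, so could they impair the protein and make the variant look defective? They are short and identical in both constructs, and any general impairment would show up as weak rescue by your tagged full-length control. To mislead you, they would have to harm only the neutralized version, and there is no particular reason to expect that. They don't change the prediction.

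With 300 seedlings, full rescue gives about 100 resistant plants, and sampling alone will put most lines between roughly 28% and 39%. An occasional line may fall lower because its insertion expresses weakly, which six lines per construct will let you recognize. Essentially all Basta-resistant progeny from these lines should also carry the hygromycin marker, since hap2-1 can only pass through sperm together with the transgene.

**Expect about 33% Basta-resistant seedlings (one resistant to two sensitive) from both the full-length and the neutralized lines, and essentially 0% from the untransformed heterozygotes.**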